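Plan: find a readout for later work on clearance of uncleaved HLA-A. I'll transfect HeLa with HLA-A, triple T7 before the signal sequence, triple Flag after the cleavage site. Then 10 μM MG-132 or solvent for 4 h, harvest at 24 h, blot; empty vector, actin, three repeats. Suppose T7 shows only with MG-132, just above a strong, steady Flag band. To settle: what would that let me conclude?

Let's start with what this tagging scheme relies on: the signal sequence must still work with something in front of it, and cleavage must separate T7 from Flag. HLA-A is a conventional type I membrane protein with a cleavable signal, so it suits the approach. An uncleaved chain gains roughly 6 kDa from the tag and signal, and if it stays outside the ER it lacks a glycan worth roughly 2 to 3 kDa. We would expect it just above the mature band, where we see it.

Could triple T7 itself impair ER entry? It could, but a severe defect would make the upper form a major Flag species once degradation was blocked. Instead we have a strong, steady lower band, suggesting most of the reporter is processed. The tag might still enlarge the small failing fraction. That matters for estimating how often native HLA-A fails, but much less for following clearance of the uncleaved chains.

Could MG-132 create the species through stress? It may contribute, but over four hours, stabilisation of a short-lived precursor is the simpler explanation.

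So we can conclude that the reporter yields a minor, signal-uncleaved pool that is normally kept low by proteasome-dependent clearance, while bulk HLA-A changes little. T7 is a suitable readout for the later work, although this blot alone does not establish the pool's location or its abundance for untagged HLA-A.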